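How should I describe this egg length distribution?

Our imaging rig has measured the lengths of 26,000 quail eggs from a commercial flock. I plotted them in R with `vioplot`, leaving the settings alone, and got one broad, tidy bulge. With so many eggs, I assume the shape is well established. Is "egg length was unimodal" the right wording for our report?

Best answer: Run `diptest::dip.test(egg_length)` before you write that. A small p-value is evidence against unimodality, although heavily rounded lengths can distort the test. Then replot with `DataVisualizations::MDplot` and compare it with a finely binned histogram. Default `vioplot` can merge two equal groups about 2.5 within-group standard deviations apart into one bulge, probably by oversmoothing, and having tens of thousands of eggs does not protect you. If these checks find nothing, write "no evidence of multimodality" and name the test and plotting function you used.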